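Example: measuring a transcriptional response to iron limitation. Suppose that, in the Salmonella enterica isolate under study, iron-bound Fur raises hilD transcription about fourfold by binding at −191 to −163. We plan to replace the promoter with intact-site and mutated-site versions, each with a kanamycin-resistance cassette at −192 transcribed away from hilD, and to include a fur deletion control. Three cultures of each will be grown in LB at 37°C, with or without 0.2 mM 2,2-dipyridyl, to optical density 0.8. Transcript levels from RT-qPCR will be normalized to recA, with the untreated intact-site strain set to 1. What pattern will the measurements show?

The cassette sits right beside the Fur site, so could it disturb the comparison? It leaves the binding sequence and downstream promoter intact, and its transcription runs away from hilD. Both promoter versions also carry it in the same position, so any shift in baseline should largely cancel on normalization.

Activation requires both iron-bound Fur and its site. Chelating iron, mutating the site or deleting fur each removes the same fourfold boost, so combining them should add little.

The untreated intact-site strain will therefore read 1 and fall to roughly 0.25 with dipyridyl, while the mutated-site and fur deletion strains will read roughly 0.25 with or without dipyridyl.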